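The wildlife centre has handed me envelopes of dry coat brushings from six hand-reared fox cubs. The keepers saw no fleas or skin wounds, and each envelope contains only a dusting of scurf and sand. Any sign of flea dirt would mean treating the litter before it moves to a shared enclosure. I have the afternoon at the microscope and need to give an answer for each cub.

Most people would mount everything in paraffin, but I could easily overlook one fragment among that sand. Dissolved blood is more conspicuous, so I'll divide each dry sample first. Half gets three drops of water on white blotting paper and ten minutes to dry, then I'll tap it clear and check for reddish halos. I'll search the other half in paraffin for dark red commas or rounded particles. One halo or one typical particle makes a cub positive. Paper's advantage is known from dogs, so I'll note both readings to check it in foxes.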